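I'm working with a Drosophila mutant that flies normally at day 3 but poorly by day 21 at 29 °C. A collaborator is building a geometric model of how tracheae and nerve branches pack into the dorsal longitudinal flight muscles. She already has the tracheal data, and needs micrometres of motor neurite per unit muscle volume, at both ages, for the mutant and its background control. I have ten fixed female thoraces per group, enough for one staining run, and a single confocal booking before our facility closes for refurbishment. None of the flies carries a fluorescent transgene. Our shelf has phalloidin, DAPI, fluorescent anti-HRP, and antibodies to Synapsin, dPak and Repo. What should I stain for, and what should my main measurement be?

Your collaborator needs a length of nerve divided by a volume of muscle, for a model of how things fit together. The stain therefore has to show continuous branches, whether or not they still carry working synapses. Synapsin marks vesicle clusters and dPak marks postsynaptic sites, so both would leave gaps, and either could fade while the branch remains. Repo marks glial nuclei. Anti-HRP outlines neuronal membrane, which is what you need to trace.

Anti-HRP recognises a sugar epitope on neurons generally, so it isn't specific to motor cells. Within these muscles, though, the innervation is essentially motor, and you can exclude passing nerves by position. It may also label debris from degenerating branches, which would inflate stained area but matters much less if you trace connected processes. Being directly conjugated, it spares you a secondary antibody that would have to penetrate dense tissue.

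Tracheae run beside the nerves and can autofluoresce, mainly at shorter wavelengths. Their hollow profiles should be distinguishable from brightly stained neurites, and leaving out DAPI frees the blue channel to show them.

Phalloidin gives you the muscle, but it binds the myofibrils and leaves the abundant mitochondria between them dark. Counting only bright voxels would underestimate volume, perhaps differently in ageing mutants, so use the filled outline of each fibre. Fixation and mounting also change dimensions, though identical handling should preserve the comparison. Real muscle wasting could raise the ratio without any nerve growth, but that is still the packing density she asked for.

I would bisect the thoraces and stain all four groups together with anti-HRP and phalloidin in separate channels. Measure traced three-dimensional neurite centreline length per cubic micrometre of outlined muscle, in the same region of the same fibres, with one value per fly and both length and volume reported. Mount with spacers to avoid squashing, and use the first stack to set a common depth over which fine branches remain clear. I am confident this is the right measurement, whether or not the mutant differs.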